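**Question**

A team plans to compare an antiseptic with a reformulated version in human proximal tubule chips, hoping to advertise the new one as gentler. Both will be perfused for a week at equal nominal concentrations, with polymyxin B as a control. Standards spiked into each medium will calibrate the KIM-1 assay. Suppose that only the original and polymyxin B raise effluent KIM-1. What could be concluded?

**Model answer**

Interference with the immunoassay is the obvious concern, but calibration in each medium addresses it.

The weakness is that harm is inferred from one of its optional consequences. When a signal takes more steps than the activity does, its absence leaves the activity undecided. Thus bacteria that produce phage progeny are mislabelled non-hosts when infection cannot spread far enough through agar to form plaques.

Here the additional steps are KIM-1 expression and regulated shedding. The new version might damage cells without them, and be wrongly sold as gentler. Evidence is scant, but benzalkonium can leave KIM-1 unchanged at tenfold a concentration that increases death.

The team can conclude only that release did not rise at the nominal concentration. Neither polymyxin B nor the original validates that negative. They should count dead cells in all groups, in at least three random regions per tubule, and compare delivery by LC–MS/MS of inlet medium, effluent and lysates. "No detectable injury" requires normal viability with confirmed exposure, preferably in several donors.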